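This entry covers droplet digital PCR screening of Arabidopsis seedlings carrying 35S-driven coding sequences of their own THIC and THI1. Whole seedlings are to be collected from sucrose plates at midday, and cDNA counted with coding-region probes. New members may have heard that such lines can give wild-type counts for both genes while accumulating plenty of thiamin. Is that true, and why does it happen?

Yes, totals can stay near normal while free thiamin rises more than tenfold. The favoured explanation is that reduced native expression balances the transgenes' contribution. Thiamin pyrophosphate (TPP) does repress native THIC, through a riboswitch in the 3′ untranslated region that these constructs lack. Native THI1 can fall too, though what lowers it remains a puzzle.

1. Add a transgene-specific assay for each gene, because even precise coding-region counts combine both sources. Confirm that wild type is negative.

2. To learn whether native transcript has fallen, assay an untranslated region missing from the construct. Choose one shared by all splice variants, so that a splicing shift is not mistaken for a decline.

3. Measure free thiamin, thiamin monophosphate and TPP separately by LC-MS/MS, because an expressed transgene does not ensure more vitamin.

4. Sum the three in molar units. Free thiamin is only about 3% of normal seedling B1, so expect the sum to triple at most.

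5. Retain lines expressing both transgenes even when their counts look normal, and select among them by total B1.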